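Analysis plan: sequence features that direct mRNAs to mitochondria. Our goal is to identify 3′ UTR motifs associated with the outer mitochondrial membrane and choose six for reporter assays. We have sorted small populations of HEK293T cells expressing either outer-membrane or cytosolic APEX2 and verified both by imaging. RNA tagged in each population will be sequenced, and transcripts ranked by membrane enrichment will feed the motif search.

Label both populations with 5 mM biotin-aniline for 30 minutes at 37°C, followed by 1 mM peroxide for 10 seconds and immediate quenching. The motif search depends on a trustworthy ranking. The standard 0.5 mM dose recovers less RNA, risking noisy ranks from these small samples, while 5 mM biotin-phenol would contaminate the list with distant transcripts. Concentrated biotin-aniline raises yield with no evident specificity cost. Because the gain at this membrane is uncertain, first compare both biotin-aniline doses by RT-qPCR, requiring greater target recovery and an undiminished target-to-XIST recovery ratio.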